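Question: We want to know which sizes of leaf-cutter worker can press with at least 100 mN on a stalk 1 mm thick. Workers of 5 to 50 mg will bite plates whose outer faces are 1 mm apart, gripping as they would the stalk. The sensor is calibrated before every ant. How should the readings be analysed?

Model answer: Sensor drift is the obvious concern, but repeated calibration covers it. More interestingly, unlike animals meet one apparatus at different angles, which invites a common adjustment. An untested adjustment can write its own error into the result. In genetic screens, dividing by generations grown can create false hits when effects aren't proportional to time.

Likewise, because optimal jaw angle may shift with size, one shared curve can distort the scaling of peak force. But that requires extrapolating to a peak. We want force at 1 mm, exactly where it is measured. An ant away from its optimum on the plates is equally far from it on the stalk.

Make the usual corrections for sensor alignment and sensor leverage, plot force against mass, and report which sizes reach 100 mN, without any opening-angle correction.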